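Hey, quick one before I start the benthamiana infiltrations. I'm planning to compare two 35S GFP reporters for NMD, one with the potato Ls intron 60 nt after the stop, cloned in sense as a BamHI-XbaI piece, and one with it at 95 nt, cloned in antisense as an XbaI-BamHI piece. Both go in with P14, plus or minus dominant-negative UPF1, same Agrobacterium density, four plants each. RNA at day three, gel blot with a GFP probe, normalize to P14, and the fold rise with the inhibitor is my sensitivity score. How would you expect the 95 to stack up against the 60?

On position alone, I'd expect both to respond, with the 95 matching or beating the 60, since both are beyond the roughly 50 nt boundary.

That assumes they splice comparably, though. Modest differences in efficiency wouldn't worry me, but your 95 has the intron in antisense. Its GT and AG ends read as CT and AC in the transcript, so it won't be spliced as that intron, with or without the inhibitor, and won't leave an exon junction complex there.

The 60 should give a spliced band that rises with dominant-negative UPF1. The 95 should give a longer, unspliced band and probably a smaller rise. It may still respond, because the retained insert adds roughly 200 nt to the 3′ UTR and could trigger length-dependent NMD, so I wouldn't bank on the ranking.

As built, these can't tell you about 60 versus 95. Reclone the 95 in sense and confirm splicing by RT-PCR before comparing them. Keep the antisense version as an unspliced control.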